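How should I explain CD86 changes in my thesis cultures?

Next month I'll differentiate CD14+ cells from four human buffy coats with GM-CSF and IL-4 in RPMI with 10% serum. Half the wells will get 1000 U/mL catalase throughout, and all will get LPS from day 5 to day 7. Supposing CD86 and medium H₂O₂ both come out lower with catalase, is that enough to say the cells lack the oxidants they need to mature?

Most people would put those two decreases side by side and infer a shortage. Stain the cells, though, and you get the opposite picture. With your protocol, their oxidant signal is around 60% higher, even as medium H₂O₂ is down by around a third. Suppressing intracellular oxidants with MitoQ or diphenyleneiodonium (DPI) actually raises CD86, so those oxidants are part of why it is low.

For each buffy coat, divide both the catalase and control wells among vehicle, 20 nM MitoQ and 10 µM DPI. On day 7, run Amplex on the medium, then CellROX, CD86 and viability by flow on cells from those wells. You are looking for a lower signal together with CD86 recovery in live cells. Add inactivated catalase, a 250 U/mL glutathione peroxidase comparison and an endotoxin test for specificity.

If, as seems likely, the cells are generating extra oxidant, DPI still won't tell you where, since it hits mitochondrial flavoproteins as well as NADPH oxidase. Drop the shortage claim and put the inhibitor wells on your first plate.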